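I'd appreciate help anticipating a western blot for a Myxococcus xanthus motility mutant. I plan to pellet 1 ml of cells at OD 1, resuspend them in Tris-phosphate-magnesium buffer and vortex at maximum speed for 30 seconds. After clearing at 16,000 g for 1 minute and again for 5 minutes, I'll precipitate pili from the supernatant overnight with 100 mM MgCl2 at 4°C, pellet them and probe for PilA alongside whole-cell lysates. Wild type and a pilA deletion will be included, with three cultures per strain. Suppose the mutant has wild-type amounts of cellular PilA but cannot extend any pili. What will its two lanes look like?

Pilin that cannot be assembled stays in the inner membrane, so the question is whether any reaches your sheared fraction without being part of a pilus. The pilA deletion cannot reveal that background, because it lacks the membrane pool as well as the pili. Wild type would share the background, but its true pilus signal would hide it.

Could broken or leftover cells therefore give the mutant a misleading band? Thirty seconds of vortexing without beads shears filaments but breaks very few cells, and two spins at 16,000 g remove nearly all intact ones before the overnight incubation. Magnesium can bring down some membrane fragments, but a band approaching wild type would need appreciable lysis or a disturbed pellet. Carryover could differ between strains if the mutant were fragile or pelleted more loosely, as less cohesive, nonpiliated cells may. However, failure to extend pili does not itself weaken the envelope, and your second spin deals with a loose first pellet. I would expect a trace at most.

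Your mutant's whole-cell lane should show a PilA band at roughly 23–25 kDa, about as strong as wild type, while its sheared lane should be blank or very faint on long exposure. Wild type should show the band in both lanes, and the deletion in neither. Load the sheared fractions by equal starting cell numbers, and you can read that pattern as pilin being made but not assembled into surface pili.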